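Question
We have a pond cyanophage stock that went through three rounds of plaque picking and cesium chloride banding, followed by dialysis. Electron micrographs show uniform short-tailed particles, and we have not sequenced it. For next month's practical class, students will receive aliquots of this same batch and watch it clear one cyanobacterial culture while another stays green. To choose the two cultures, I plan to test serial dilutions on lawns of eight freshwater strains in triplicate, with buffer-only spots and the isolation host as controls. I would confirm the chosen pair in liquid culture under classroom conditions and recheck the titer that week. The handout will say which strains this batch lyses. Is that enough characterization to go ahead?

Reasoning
Let's see what could make the handout wrong, given that it only claims which strains this batch lyses.

The stock could contain two phages that look alike, since micrographs wouldn't distinguish them. Three rounds of plaque picking make that unlikely, though, and the students get the very batch you tested. Even a mixture would leave your statement true. Sequencing would matter if you were naming the phage or attributing the host range to one genome.

A clear spot might also reflect something other than infection, such as residual cesium or killing by a huge dose of particles. Dialysis should have cut the salt by orders of magnitude, and your dilution series separates these explanations. Starting from, say, a billion infectious particles per millilitre, a millionfold dilution leaves about ten in a 10 µL spot. Toxicity would have vanished by then, while a replicating phage would still make individual plaques on a good host.

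Then there's the chance that lawns mislead you about flasks. In liquid, the phage has to multiply faster than the culture grows, and the outcome depends on cell density, light and temperature. Resistant cells might eventually turn a cleared flask green again, or the supposedly resistant strain might succumb slowly. But your rehearsal uses the chosen pair under classroom conditions, so it shows you directly what happens and how many days it takes.

Could the stock fade over a month? Purified phage sometimes does, but you're rechecking the titer that week. Even a tenfold loss would usually cost only about one extra infection cycle, since each lysed cell releases tens of particles or more, and you can adjust the dose.

That leaves the possibility that all eight strains behave alike. The isolation host already gives you a susceptible culture, and cyanophages with short tails tend to have narrow host ranges, so finding one that stays green is very likely.

I'm confident this is enough characterization for the class. Go ahead as you've planned.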